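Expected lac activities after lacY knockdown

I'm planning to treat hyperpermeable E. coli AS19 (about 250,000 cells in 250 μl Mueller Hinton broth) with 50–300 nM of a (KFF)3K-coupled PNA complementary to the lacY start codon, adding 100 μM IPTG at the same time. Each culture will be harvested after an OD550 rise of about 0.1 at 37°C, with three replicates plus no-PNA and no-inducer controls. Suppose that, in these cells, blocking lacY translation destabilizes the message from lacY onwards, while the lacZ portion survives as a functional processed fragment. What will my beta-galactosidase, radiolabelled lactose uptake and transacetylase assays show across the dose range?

Beta-galactosidase should stay close to the induced no-PNA level, while lactose uptake and transacetylase both fall progressively from 50 to 300 nM PNA. All three will be near background without inducer.

The gene order is lacZ, lacY, lacA. Blocking the lacY start codon reduces permease synthesis directly, and decay of the downstream message removes the template for transacetylase. The surviving lacZ fragment continues to be translated. Because PNA and IPTG arrive together, there is little pre-existing protein to mask the knockdown, and 100 μM IPTG enters well enough without permease to sustain induction.

Could the conjugate simply depress growth or protein synthesis in such a permeable strain? Nonspecific toxicity generally needs micromolar concentrations, above your range, and harvesting after the same OD rise compensates for modest slowing. A general effect would also pull down beta-galactosidase, so it could not produce this selective pattern. Preserved LacZ activity is your internal control, and the transacetylase loss can be read as a consequence of sharing a transcript with lacY.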